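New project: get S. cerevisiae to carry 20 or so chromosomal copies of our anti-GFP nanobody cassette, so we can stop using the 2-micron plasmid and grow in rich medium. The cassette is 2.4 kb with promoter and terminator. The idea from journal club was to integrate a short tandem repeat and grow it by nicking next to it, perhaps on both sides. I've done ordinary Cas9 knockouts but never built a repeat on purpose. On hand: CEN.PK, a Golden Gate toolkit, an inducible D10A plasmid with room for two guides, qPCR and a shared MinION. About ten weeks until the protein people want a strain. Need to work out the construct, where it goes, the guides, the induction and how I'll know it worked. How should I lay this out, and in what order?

I'd integrate three tandem copies and expand them with a strong nick on one flank and a weaker nick on the other. An unequal pair can be much faster than one nick, whereas two strong nicks can interfere or stall. The best pairing depends on the construct, so keep your best single guide as the fallback.

1. In weeks 1 and 2, build the repeat by Golden Gate, head to tail with unique junction overhangs. Include a compact replication origin (ARS) in each unit, which helps expansion. Add unique flanks with different guide sites on each side, 500 bp homology arms and a marker outside the repeat and guide sites. Clone in a stable E. coli strain at 30 °C and sequence the whole plasmid.
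2. In weeks 3 and 4, integrate with Cas9 at a neutral site within a few kilobases of an early, efficient origin (check OriDB). The fork should cross the array before meeting the strong nick. Verify junctions and copy number, then lose the Cas9 plasmid.
3. In week 5, test about three guides per flank individually, covering both strands within a few hundred bases of the array, with none cutting inside the repeat. Include no guide. Rank them by copies gained per generation in this strain, since position matters and design scores predict expansion poorly. Pair the best with an opposite-flank guide giving roughly a third to half its rate, and also with a weak one.
4. In weeks 6 to 8, passage three cultures each of those pairs and the best single guide, continuing with whichever gains most. Dilute about 1:500 daily under selection. Use 2% galactose after raffinose for GAL1, or start at 10 nM for an estradiol system. Run qPCR against ACT1 twice weekly, normalized to a single-copy strain. Short arrays start slowly, so restart from the best colony each week.
5. In week 9, cure the nickase plasmid and sequence a few clones. Twenty copies is about 50 kb, so use a gentle, column-free prep for reads spanning both flanks.
6. In week 10, finish a stability test of about 50 generations in YPD and compare yield with the 2-micron strain. Include clones with 10 to 15 copies, which may produce as much.

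A constitutive nanobody promoter can select against long arrays, so keep expression off during expansion if you can. As insurance, start a multicopy delta-site integration in week 3, and switch to it if the array hasn't grown by week 7.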